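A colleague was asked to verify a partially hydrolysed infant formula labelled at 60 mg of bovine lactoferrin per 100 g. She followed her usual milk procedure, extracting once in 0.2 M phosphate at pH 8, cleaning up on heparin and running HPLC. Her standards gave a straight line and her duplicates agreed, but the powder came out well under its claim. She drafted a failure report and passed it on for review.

The detail that matters is "partially hydrolysed". Plain pH 8 phosphate often works well for dairy foods, but laboratories get widely different recoveries from this product type, and the cause is untested. She may have captured nearly everything or only about half. Neither external standards nor matching duplicates would reveal the loss.

Before reporting, she should do the following.

1. Spike the powder at levels bracketing the claim. Extract spiked and unspiked portions twice in warm phosphate by homogenising, checking the pH, centrifuging and repeating on the residue. Pool each portion's extracts.
2. Load the aqueous extract onto heparin, wash, and elute with buffer containing 1 M NaCl.
3. Separate on wide-pore C4 with water and acetonitrile, each containing 0.1% trifluoroacetic acid. Read at 280 nm against 10–250 µg/mL standards, requiring r² of at least 0.995.
4. Calculate mg/100 g as C × V × D / (10 × m), where C is eluate concentration in µg/mL, V is eluate volume in mL, D is total extract volume over volume loaded, and m is grams of sample.
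5. Calculate percentage recovery as 100 × (spiked − unspiked) / amount added.

If recovery reaches about 90%, her buffer is adequate. Otherwise, she should spike before and after extraction to locate the loss, and switch to fresh phosphate containing 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20, adjusted last to pH 6.0. Below 100 mg/100 g, two or three extractions remain worth considering.

The additives help free the protein and sequester calcium, which inhibits capture. They work best together, heparin binding tolerates this much urea, and recovery with them drops towards pH 8. That evidence comes from one laboratory, so she should confirm that standards bind and repeat her spikes. Her report should specify heparin-binding lactoferrin, since fresh spikes cannot vouch for protein denatured during manufacture.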